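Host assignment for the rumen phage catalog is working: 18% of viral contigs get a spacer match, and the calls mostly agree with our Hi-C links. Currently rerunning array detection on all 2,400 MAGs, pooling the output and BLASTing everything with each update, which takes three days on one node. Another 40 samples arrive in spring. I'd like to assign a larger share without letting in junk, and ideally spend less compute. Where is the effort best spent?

Put the effort into a bigger spacer collection, after a day or two making the pipeline incremental. An 18% assignment rate with Hi-C agreement is healthy, and your main limit is probably that arrays assemble and bin poorly, so MAGs miss many of them.

For compute, detect arrays once per MAG and cache the results by checksum. Keep unique spacers with a table linking them to all their source genomes, and cluster viruses at 95% identity over 85% of the shorter sequence. Each update then needs only new spacers against all viruses and old spacers against new viruses. Filter on full-length mismatches, since E-values shift as the database grows. Bowtie 1, reporting all hits, handles this much faster than BLAST, and updates should drop to hours.

For coverage, first add spacers from Hungate1000, published rumen MAG collections and unbinned contigs with trustworthy taxonomy. Next, recover spacers from your own reads using known repeats, assigning them only at the rank where the repeat is specific. Search all members of each viral cluster and share consistent calls within it. Then run iPHoP once on the unassigned representatives, with your MAGs added and a score cutoff of 90. It is slow, but it reaches hosts without CRISPR. Matching to prophages with solid host flanks is a cheaper alternative for temperate phages.

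To keep junk out, accept zero or one mismatch on its own, and allow two or three only with several independent spacers or a second method agreeing. Real matches can fail those cutoffs when the array finder leaves repeat bases on the spacers, so trim any terminal block of several bases shared by an array's distinct spacers, though this may affect few arrays. Mask arrays and low-complexity regions in the viral contigs, and report the lowest common ancestor when hosts conflict. Test each addition against Hi-C using only the calls it newly contributes, because your existing good calls will hide a bad batch in the overall figure. Settle those thresholds before spring, and report the rate for contigs over 10 kb separately, since short fragments drag it down.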